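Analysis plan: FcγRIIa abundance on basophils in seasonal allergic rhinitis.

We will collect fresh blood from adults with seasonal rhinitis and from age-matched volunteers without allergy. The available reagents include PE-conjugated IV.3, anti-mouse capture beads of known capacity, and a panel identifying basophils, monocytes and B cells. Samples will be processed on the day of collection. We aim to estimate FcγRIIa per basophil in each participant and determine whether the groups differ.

Every FcγRIIa measurement tube will be pre-blocked with unlabeled anti-FcγRIIb clone 2B6. At the saturation needed for counting, IV.3 also binds FcγRIIb, giving approximately IIa + f × IIb, where f is the fraction bound. Basophils carry roughly tenfold more IIb than IIa, although that guide rests on limited data. An f of 0.1 could thus double the count, and a group difference in IIb could masquerade as one in IIa. Dilution would undercount IIa, while generic Fc block and background subtraction would leave this error in place.

The procedure will be as follows, with incubation times treated as starting points.

1. We will titrate IV.3 to saturation separately on cells and beads.
2. Washed cells will remain on ice in azide-containing buffer to keep surface receptor numbers stable.
3. We will add Human TruStain FcX, after comparing staining with and without it to confirm that detection is preserved.
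4. Cells will receive 10 µg/mL 2B6 for 15 minutes. We will use the aglycosylated N297Q variant because its Fc binds Fcγ receptors poorly.
5. Without washing, we will add saturating IV.3-PE and the gating panel for 20 minutes, then wash cold.
6. Each run will include beads stained at the same IV.3 concentration.
7. We will fit log binding capacity against log fluorescence, convert the cell and fluorescence-minus-one signals separately, and subtract the latter.

Because evidence from other laboratories is mixed, an additional unblocked tube will test the effect in our samples. Blocking should bring B cells close to background without appreciably changing monocytes. Persistent B cell staining will prompt upward titration of 2B6. The unblocked minus blocked basophil value will estimate the error avoided.

Only blocked values will enter the group comparison. They will be expressed as antibody-binding sites per cell, since bivalent binding can undercount receptors by up to twofold. Any tubes measuring FcγRIIb itself will omit the block.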